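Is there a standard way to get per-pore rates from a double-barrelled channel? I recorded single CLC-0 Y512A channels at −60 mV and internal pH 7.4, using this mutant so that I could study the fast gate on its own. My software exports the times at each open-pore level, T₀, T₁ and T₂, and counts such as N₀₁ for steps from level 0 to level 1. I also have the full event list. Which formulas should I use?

Go back to the event list, because those totals include slow-gate closures. Y512A still inactivates frequently under your conditions, as you can see by filtering a copy at about 5 Hz. Some of these closures last under 200 ms and merge with the tail of the roughly 10 ms fast closures, so trimming obvious pauses still leaves your opening rate too low.

Using an idealization at about 100 Hz, plot the number of zero-current dwells exceeding each duration on a logarithmic vertical axis. Fit the early straight section for τ₀. Delete all zero-current events longer than 5τ₀, around 50 ms, including the steps into and out of them, and rebuild your totals.

The opening rate is then α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁).

Compare α with N₁₂/T₁, which uses no zero-current time. If that ratio is clearly larger, contamination remains and you need a model with inactivated states. If you can record again, C212S inactivates far less under these conditions.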